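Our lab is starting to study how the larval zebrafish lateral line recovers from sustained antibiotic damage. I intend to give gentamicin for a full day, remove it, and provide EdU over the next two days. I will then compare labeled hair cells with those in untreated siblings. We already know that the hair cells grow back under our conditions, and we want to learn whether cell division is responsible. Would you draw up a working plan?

You could wrongly conclude from that schedule that the hair cells return without division. Repair gets under way while the antibiotic is still present, and any precursor that finishes replicating before EdU arrives yields unmarked offspring. Controls keep acquiring label through growth, so a severalfold difference can shrink to nothing.

The essential change is to deliver EdU during the damage. At 4 days post fertilization, bathe larvae in 200 µM gentamicin with 500 µM EdU for 24 hours, and give siblings only EdU. Wash both groups and fix a subset to establish how many hair cells remain. Chase the rest in plain medium for 48 hours.

Stain for nuclei, otoferlin and EdU, then score double-positive cells in confocal stacks of a fixed set of neuromasts, taking one average per animal. Measure regrowth separately as the final hair cell number minus the group's washout mean.

This explanation is inferred, and the missed signal has been described without counts. Division may well continue after washout. You can map it by running early, late and continuous EdU in parallel.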